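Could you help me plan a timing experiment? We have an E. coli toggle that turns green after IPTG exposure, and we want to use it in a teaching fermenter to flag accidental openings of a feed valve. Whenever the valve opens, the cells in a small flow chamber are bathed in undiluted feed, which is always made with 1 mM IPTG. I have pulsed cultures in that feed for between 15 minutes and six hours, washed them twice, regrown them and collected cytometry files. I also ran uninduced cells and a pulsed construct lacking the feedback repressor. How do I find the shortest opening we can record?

Your time course is the right experiment, and you can read the answer from it. A series at one concentration misleads when it is taken as the fastest a circuit can respond, because a stronger dose may set the switch much sooner. Your cells will only ever meet feed containing 1 mM IPTG, and that is what you tested. Their speed at other doses has no bearing on this valve.

First, set the fluorescence threshold from the uninduced cells. Confirm that the construct without feedback ended up off, so that leftover IPTG or lingering reporter is not passing for memory. Then calculate the fraction of toggle cells above the threshold for each exposure.

Decide what fraction makes a convincing flag, and take the shortest exposure that reaches it. If the gap to the previous time point is too wide for your purposes, add a few times in between. Finally, check that the signal lasts in the chamber until you would normally sample it. Report the duration for 1 mM IPTG, with the switched fraction and time since washout.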